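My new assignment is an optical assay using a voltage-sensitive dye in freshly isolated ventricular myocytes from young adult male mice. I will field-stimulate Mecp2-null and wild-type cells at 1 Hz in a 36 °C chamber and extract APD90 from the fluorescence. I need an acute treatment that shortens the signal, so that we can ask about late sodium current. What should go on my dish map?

Using a camera won't change the pharmacology. Ranolazine at 30 µM inhibits late current but makes these action potentials longer, even with almost no IKr to block. Eleclazine at 10 µM makes them shorter, so that's my treatment.

Normal cells respond too, which means I can't call a mutant response excess late current. Both genotypes get drug dishes and time-matched vehicle dishes, scored as percentage change from each cell's baseline. Eleclazine could have another target, so I'll reserve dishes for an unrelated selective blocker and require shortening there before crediting late current.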